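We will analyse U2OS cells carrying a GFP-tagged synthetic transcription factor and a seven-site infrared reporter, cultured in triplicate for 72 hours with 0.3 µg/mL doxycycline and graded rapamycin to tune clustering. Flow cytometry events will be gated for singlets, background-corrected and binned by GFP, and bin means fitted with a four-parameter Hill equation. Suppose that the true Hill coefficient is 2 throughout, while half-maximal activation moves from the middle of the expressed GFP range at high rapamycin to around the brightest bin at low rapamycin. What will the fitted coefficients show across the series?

I start from what Hill fitting was built for: saturation curves with a known dose and, ideally, both plateaus visible. Here the dose is inferred from fluorescence, and at low rapamycin the upper plateau is missing.

Could that truncation create a trend in steepness? With half-maximal activation at the brightest bin, I see only the lower half of the curve, so the maximum and midpoint trade off strongly. The coefficient is better protected. Well below the midpoint, the response above baseline rises as GFP raised to that coefficient, so the foot of the curve already carries the exponent. The bend towards the midpoint is part of the fitted model. Exact data would return 2, and means from well-populated bins should come close. A large bias would need something extra, such as fixing the maximum at the highest observed response, or having barely any bins above background.

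I also wonder whether GFP is a faithful dose axis. If clustering changed brightness by a constant factor, it would move the midpoint without changing the exponent. Measurement noise and wide bins can flatten curves, but with reasonably narrow bins above autofluorescence I expect a small effect, far short of turning 2 into 1.

I therefore expect coefficients near 2 across the series, with wider uncertainty at low rapamycin and no substantial systematic trend. The fitted midpoint should move to higher GFP as rapamycin falls, although it and the maximum will be poorly determined at that end. I would leave the maximum free and report profile-likelihood intervals.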